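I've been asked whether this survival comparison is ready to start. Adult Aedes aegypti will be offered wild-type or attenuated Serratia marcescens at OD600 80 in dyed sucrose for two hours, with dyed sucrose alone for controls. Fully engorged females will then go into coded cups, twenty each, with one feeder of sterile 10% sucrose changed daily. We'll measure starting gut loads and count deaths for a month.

Dense bacteria in the food and just one feeder per cup make me pause. When a treatment interferes with an animal's only supply, it can run short of something besides calories, and I'd record that hardship as the treatment's doing. Mosquitoes left with bacterial sugar as their sole drink die sooner than those with separate water. The loss appears greater with an attenuated strain, so the strains look too alike.

For that to happen, though, they have to be left without a clean drink. What is actually on the feeder during follow-up? It is sterile sucrose, which serves as clean water as well as food. The suspension is gone after two hours, and every female starts full. Infected groups can then drink as freely as controls, so there is no water restriction to confuse with infection. I'll approve the plan as written, with its one feeder per cup.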